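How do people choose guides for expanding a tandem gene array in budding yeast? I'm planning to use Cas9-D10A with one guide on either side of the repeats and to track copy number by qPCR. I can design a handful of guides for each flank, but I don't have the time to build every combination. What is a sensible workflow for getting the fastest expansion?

Try your best guide with one or two weaker partners from the opposite flank, side by side with the strongest partner from that flank. That takes only two or three pairs, and it can catch combinations you would miss by keeping just the winner from each side.

At the native CUP1 array, two strong guides can add fewer copies together than their separate rates would total. A strong guide with a moderate partner can be two to three times as fast as that pair, and even a guide with hardly any effect alone can roughly double what a strong one achieves. This isn't a rule for every array: at ENA1/2/5, the two best guides, both weak, make the best pair. That is why your top two stay in the comparison.

The workflow is as follows.

1. Make all your strain modifications first, as changes to the locus can change how a guide performs.
2. Rank the guides singly by copies gained per generation. Nicking efficiency is a different quantity, and need not give the same order.
3. Build the pairs described above. For CUP1 with untouched flanks, begin with a guide giving about 0.45–0.49 copies per generation and a partner giving 0.15–0.21. If you already have a successful pair, copy its sequences and positions, because its advantage belongs to the whole combination.
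4. Include each guide on its own and a non-targeting control.
5. Take baseline samples and induce triplicate cultures for three days. Use 10 nM β-estradiol if your Cas9-D10A is estradiol-inducible, and track the doublings.
6. Run qPCR and calculate rate = (copies after − copies before) ÷ doublings.

Sort the pairs by that rate, without giving extra credit for beating the sum of the solo rates, which a slow pair can do too. Use a weaker partner when it comes out ahead, and keep your two strongest guides when they tie or lead.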